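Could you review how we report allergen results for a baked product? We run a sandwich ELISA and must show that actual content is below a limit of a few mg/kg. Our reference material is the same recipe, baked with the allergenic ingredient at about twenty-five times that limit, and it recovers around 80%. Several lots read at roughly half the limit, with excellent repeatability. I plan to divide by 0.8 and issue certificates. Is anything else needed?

Hold those lots until you know the recovery near your limit. Matching the recipe and bake is not enough, because recovery can also depend on concentration. With baked egg, about 80% at high levels can become 35–40% at a few mg/kg, so your calculation could report half the real content. Repeatability will not expose this bias, and neither will being within the range of the kit's unbaked standards.

Dividing a reading by the limit gives the recovery below which that lot fails. Yours is about 50%, so failure is quite possible. Here is how to decide.

1. Make incurred references, meaning that the allergenic ingredient goes in before processing. Prepare a blank and about 0.5, 1, 2 and 5 times the limit. Use a diluted premix for even distribution.
2. Weigh the finished product. Each true concentration is the mass of target protein added divided by that weight, since mass is lost in the oven.
3. Run several extractions of each reference with your samples. Recovery is mean reading divided by true concentration. Keep one factor only across levels where it is demonstrably constant.
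4. Where it varies, use content = c1 + (y − y1)(c2 − c1)/(y2 − y1). Here y is the sample reading, y1 and y2 are the reference readings just below and above it, and c1 and c2 are their true concentrations. Do not extend the curve below your lowest reference.
5. Verify the curve using a separately made reference at the limit. A lot passes only when it reads lower than this by more than the measurement uncertainty.

Do not borrow my percentages for certificates. They have limited support, the cause is unsettled, and your kit and recipe may differ. Routine LC-MS/MS may lack the sensitivity to arbitrate. Finally, any specification written as an uncorrected kit reading should be judged without this correction.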